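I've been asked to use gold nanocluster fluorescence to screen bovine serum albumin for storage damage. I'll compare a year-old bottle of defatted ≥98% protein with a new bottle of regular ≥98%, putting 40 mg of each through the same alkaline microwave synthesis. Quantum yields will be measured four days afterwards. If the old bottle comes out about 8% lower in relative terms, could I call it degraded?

The clusters' brightness drifts with time, but both samples will be equally old, so that won't separate them.

What bothers me is that my reference is a different product. Manufacturing leaves its own mark on a protein, which is easily read as the effect under investigation. I remember that preparations of alpha-1-antitrypsin, a blood protein, differ in anti-inflammatory activity at equal concentration, probably because some purification methods uncap a sulfur group.

My old albumin has been stripped of fatty acids, and those modestly brighten these clusters, probably by changing local rigidity or polarity. It could have shown this deficit when new. I might condemn a sound bottle.

For making bright clusters, I'd choose high-purity albumin that hasn't been defatted. For this comparison, I need fresh defatted material, preferably several lots. I'll also give a portion of each six palmitic acids per albumin just after synthesis (62 µL of 15 mg/mL in ethanol per 40 mg), alongside ethanol-only controls. With sound defatted protein, that should lift the yield by about a quarter.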